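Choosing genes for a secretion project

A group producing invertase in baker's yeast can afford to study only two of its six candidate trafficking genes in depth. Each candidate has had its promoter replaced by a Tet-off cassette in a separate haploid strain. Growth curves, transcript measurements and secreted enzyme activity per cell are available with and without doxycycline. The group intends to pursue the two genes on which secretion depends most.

A ranking is meaningful only if the candidates share a reference. Ranking by response to doxycycline gives each its own reference, namely an engineered strain that may already secrete poorly. A gene whose function was largely lost when its promoter was exchanged has little left to lose, and can rank last although it matters most. Ordinary growth and transcript abundance do not exclude this.

Secretion should therefore be assayed again alongside the unmodified parent and, for each candidate, a derivative carrying the gene with its native promoter and terminator. All strains are tested with and without drug. Let W be the parent's activity, U the untreated conditional strain's and R the repressed strain's. If doxycycline affects the parent, divide R by the parent's treated-to-untreated ratio.

Rank by R/W, lowest first, and list U/W and R/U beside it. Credit a low U/W to the gene when the native copy restores secretion. Otherwise, investigate the constructs and possible secondary mutations before ranking that candidate. Close rankings deserve caution, since repression may leave different amounts of residual function.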